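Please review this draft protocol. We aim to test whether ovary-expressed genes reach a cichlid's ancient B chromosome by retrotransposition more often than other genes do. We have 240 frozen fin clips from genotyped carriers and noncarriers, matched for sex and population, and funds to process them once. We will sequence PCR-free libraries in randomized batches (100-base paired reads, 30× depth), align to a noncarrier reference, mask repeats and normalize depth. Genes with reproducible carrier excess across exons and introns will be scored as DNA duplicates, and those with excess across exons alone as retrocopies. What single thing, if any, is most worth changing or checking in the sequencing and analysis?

Your design protects the depth comparison well as far as the raw reads. Fin tissue would miss a germline-restricted chromosome, but known cichlid Bs occur in somatic cells. PCR-free libraries and randomized batches limit GC and batch artefacts, matching handles sex and population, and 240 fish at 30× should readily reveal one extra copy.

At alignment, however, B-derived reads have no chromosome of their own to go to. They count only if they still resemble the parent gene enough to map there. On an ancient B, a gene that arrived as a complete DNA duplicate has had time to accumulate substitutions, deletions and transposon insertions. If its exons were constrained for some of that time, their reads will still map while intronic reads are clipped, left unmapped or lost to masked repeats. The ordinary chromosomes continue to supply baseline intron coverage, so you see excess across exons alone and score a retrocopy.

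More fish would only make that error more reproducible. It could also track your hypothesis: if ovary-expressed copies are more often kept functional on the B, their exons will be preferentially conserved, and selection after arrival will look like more frequent retrotransposition.

The same libraries can distinguish these histories. A retrocopy produces reads running directly from one exon into the next, which an ordinary genomic aligner may clip or discard. A diverged DNA duplicate produces reads running from exons into altered intronic sequence. Reads of 100 bases, pooled across carriers, should recover many of these boundaries without another sequencing run.

The risk most worth addressing is therefore misclassifying old DNA duplicates as retrocopies. Keep the sequencing plan, but require carrier-specific exon–exon junctions for a retrocopy call, searching all reads, including clipped and unmapped ones, and leave exon-only excess without that support unclassified.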